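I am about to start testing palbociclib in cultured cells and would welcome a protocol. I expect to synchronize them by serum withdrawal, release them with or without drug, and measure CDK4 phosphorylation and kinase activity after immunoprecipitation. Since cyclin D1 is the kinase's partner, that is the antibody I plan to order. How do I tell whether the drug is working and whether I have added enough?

Order antibodies against p21 and pRb phospho-T826 too. A cyclin D1 immunoprecipitate can remain active even when palbociclib is working. In HCT116 K7AS cells given serum and 250 nM drug for 5 hours, CDK4 keeps its T172 phosphorylation and activity in that precipitate but shows less of both in a p21 precipitate. The result is consistent from blot to blot, though its size is unmeasured. How far it extends to other lines, doses and times is unknown, so test your own system as follows.

1. Starve the cells and keep one dish unstimulated. Give the others serum with vehicle, 250 nM palbociclib or 20 µM roscovitine, and harvest at 5 hours.

2. Blot whole lysate for phospho-T826. Make this your measure of inhibition inside the cell. Evidence that it drops around this dose is slim, so trust it once you see serum raise it and palbociclib bring it below vehicle.

3. From each lysate, precipitate cyclin D1 and p21 side by side.

4. Assay T172 phosphorylation and in vitro pRb-kinase activity in both, and keep the results apart. A decline in the p21 sample is informative, but it is not unique to CDK4/6 inhibitors.

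5. Look for loss of T172 phosphorylation from cyclin-bound CDK4 in the roscovitine control. This happens in HCT116, but roscovitine alone fails in p21-null HCT116 and in CHO cells overexpressing cyclin D3-CDK4 with little p21. A failed control therefore need not mean a broken assay.

Then let the lysate guide you. When phospho-pRb stays high, reconsider dose and timing before anything else. When it falls together with activity in both precipitates, your conditions do not produce the discrepancy. When it falls but the cyclin D1 precipitate stays active, you have added enough, so leave the dose alone and report both precipitates.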